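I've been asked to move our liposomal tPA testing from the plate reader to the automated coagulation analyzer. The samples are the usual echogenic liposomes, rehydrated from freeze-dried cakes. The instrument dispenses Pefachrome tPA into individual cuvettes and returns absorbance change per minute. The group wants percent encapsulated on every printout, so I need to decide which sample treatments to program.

Simply running with and without detergent could mislead me, because this peptide can reach enclosed tPA whatever instrument reads it. PAI-1 cannot. I'll program buffer (A), excess PAI-1 (B), Triton (C), and Triton followed by PAI-1 (D), then print **100 × B/A**. I mustn't flag B as failed inhibition, since activity that persists there and vanishes in D is my answer.

Not every lab sees such free substrate access, so I'll check ours. If C, corrected for Triton's effect on free tPA, clearly exceeds A, I'll use that value in 100 × [1 − (A − B)/C].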